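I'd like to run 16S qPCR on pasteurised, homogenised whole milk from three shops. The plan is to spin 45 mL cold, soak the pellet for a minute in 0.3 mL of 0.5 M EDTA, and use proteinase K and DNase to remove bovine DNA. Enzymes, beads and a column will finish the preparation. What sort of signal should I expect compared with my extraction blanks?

Part of the answer depends on your gathering a rare target and an abundant protein into one pellet before trying to separate them. Packing can change how material responds to a reagent, so a concentrated dose afterward may achieve less than a dilute one beforehand.

With raw cow's milk, casein forms a clot during that spin, and its remnants probably interfere with proteinase K. A quick EDTA soak leaves Ct values about 1.6–2 cycles higher than adding EDTA to the milk itself. Your cartons still contain casein, so I suspect a shift toward the blanks, which you might mistake for an absence of bacterial DNA.

I can't give you its size. Heating and homogenisation alter milk's proteins and fat, and the advantage of early addition is unestablished in processed milk. DNase may also remove DNA from heat-damaged bacteria, weakening the signal under either order.

Before comparing shops, test putting the EDTA in ahead of the spin. Take replicate aliquots from one carton and process half your way. Mix the rest with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE per 45 mL. Centrifuge both sets at 13,000 × g for 20 minutes at 4 °C. Carry blanks through each route, and run template dilutions to look for inhibition. If the pretreated aliquots give smooth pellets and stand further from their blanks, use that order for every carton.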